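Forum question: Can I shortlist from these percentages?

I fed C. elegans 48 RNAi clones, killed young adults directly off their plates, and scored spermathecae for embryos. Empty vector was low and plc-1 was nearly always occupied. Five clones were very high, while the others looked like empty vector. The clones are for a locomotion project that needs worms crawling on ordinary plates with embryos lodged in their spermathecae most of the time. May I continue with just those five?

Best answer: The usual approach is to keep the high scorers and set aside the rest, and its flaw is that a normal count does not establish normal contractility. A knockdown can look ordinary in worms that crawled until they were killed, yet fail most transits when they are held still. Body movement may help expel the embryos, although that is unproven. Anyone seeking all the regulators of contraction therefore has to film immobilized animals before excluding genes.

Your project, though, needs strong trapping in worms crawling on plates, and that is the very condition you sampled. A clone that traps embryos only under immobilization would not supply the animals you need. The count is an adequate first filter, so go ahead as follows.

1. Confirm that each scoring batch had low occupancy with empty vector and nearly complete occupancy with plc-1. This shows that the feeding and scoring worked.
2. For each clone, divide occupied spermathecae by the total scored, and compare that fraction with empty vector animals of the same age.
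3. Note any embryo fragments, since they also indicate disturbed transit and may affect which clones suit your project.
4. Repeat the five high scorers on fresh plates, at the age and under the conditions you will use for tracking. Keep those that stay high.
5. Set the other 43 aside without filming. Record them as showing no strong trapping in freely moving animals under your RNAi conditions. Knockdown may have been incomplete, and you have not excluded a role in contraction.

When you write this up, call the phenotype high occupancy. A count cannot distinguish an embryo that never leaves from one that leaves very slowly, but either gives you a crawling worm whose spermatheca is usually full.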